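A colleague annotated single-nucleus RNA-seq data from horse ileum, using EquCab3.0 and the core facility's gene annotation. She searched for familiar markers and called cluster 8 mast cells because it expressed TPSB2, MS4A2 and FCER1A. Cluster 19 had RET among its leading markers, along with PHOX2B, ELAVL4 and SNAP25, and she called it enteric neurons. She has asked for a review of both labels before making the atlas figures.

Both labels are reasonable, and she can proceed. A gene's name deserves suspicion when a canonical marker is missing from its expected cluster and an unrelated symbol ranks highly in its place. That appears to happen in some horse annotations, where mast cell tryptase is counted as RET. Here, however, TPSB2 is present under its own name in the mast cells. RET sits in a separate population with neuronal markers, where the real receptor is expected. Nothing calls for protein alignment or renaming.

The remaining work is routine.

1. Inspect UMI counts, detected genes and doublet scores for both clusters, to confirm that neither is defined by poor quality or mixed nuclei.
2. Rank each cluster's markers by fold change, and record the fraction of nuclei expressing them inside and outside the cluster. A label should rest on several agreeing genes.
3. Broaden the panels. HPGDS, LTC4S and GATA2 would support the mast cell call, while PRPH and UCHL1 would support the neuronal call. SOX10 and PLP1 will help separate neighbouring enteric glia from neurons.
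4. Draw feature and violin plots of TPSB2, MS4A2, RET and PHOX2B. Scattered zeros within a positive cluster are normal in sparse nuclear data.
5. Split the plots by library, if there are several, to check that neither population reflects a single unusual preparation.
6. Keep the existing gene symbols in the figures and downstream analyses, and record the facility's annotation version in the methods.

She should describe cluster sizes as shares of recovered nuclei, because isolation does not sample all cell types equally. Any claim about abundance in the gut wall would need support from tissue sections. Provided the quality checks are satisfactory, cluster 8 can go into the atlas as mast cells and cluster 19 as enteric neurons.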